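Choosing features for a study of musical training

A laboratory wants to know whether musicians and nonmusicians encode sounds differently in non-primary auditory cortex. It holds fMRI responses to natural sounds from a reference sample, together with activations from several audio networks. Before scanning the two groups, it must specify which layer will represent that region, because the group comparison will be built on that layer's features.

Select the layer under two metrics, and compare their agreement with each metric's own reliability before fixing any features. A single metric can return the same layer in sample after sample while another prefers a different one, and the group comparison would silently inherit that choice.

The first metric is cross-validated ridge regression from time-averaged activations to voxels, summarized by each region's median best layer. The second is representational similarity analysis, which ranks layers by the Spearman correlation between their stimulus dissimilarities (1 − Pearson r) and the region's. Only regression can downweight irrelevant units, so the two ask different questions.

For networks that outpredict a filterbank baseline, express each choice as (index − 1)/(number of layers − 1) and average over participants. Include all your auditory regions. Correlate these depths across network-region pairs, both between metrics and between participant halves within each metric. Weak split-half agreement signals noise. Strong split-half agreement with much weaker agreement between metrics signals metric dependence.

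Specify one layer only if the metrics converge. Otherwise, carry both candidates forward, labeled by metric, and rest the conclusion about musicians on what holds with both.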